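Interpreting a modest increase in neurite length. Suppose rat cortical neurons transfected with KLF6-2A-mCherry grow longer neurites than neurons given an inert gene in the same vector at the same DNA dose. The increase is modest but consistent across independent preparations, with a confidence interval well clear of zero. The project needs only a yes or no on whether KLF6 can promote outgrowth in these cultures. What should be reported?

Accept the positive result and report that KLF6 promotes outgrowth. The construct has beaten its matched control, which is what this question requires.

This design does cause trouble in other circumstances. In short assays of transfected rat cortical neurons, KLF6 placed ahead of T2A-mCherry produces less growth than untagged KLF6, and it can appear to do nothing. The cause is unknown. A negative result would therefore need retesting with the untagged gene and a separate reporter plasmid, as would an attempt to measure the full effect of KLF6. Here the effect is already clear, and only its existence is at issue. Lost activity would make the increase smaller, whatever the reason for the loss, so it cannot overturn your answer.

Finish the analysis in the ordinary way.

1. Calculate mean neurite length for each condition within each preparation, applying the same cell selection and tracing rules to both groups.
2. Compare KLF6 with its control within each preparation. Treat the preparations as the replicates, because neurons from one culture are not independent experiments.
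3. Report the average difference with its confidence interval, and plot the individual preparations so that readers can see the consistency.
4. Name the construct in full, including the position of the reporter. Give the control, the DNA dose, the age of the animals and the time in culture.
5. Attach the measured size to that construct. State that KLF6-2A-mCherry increased length by the amount you found, without presenting this as the most that KLF6 can do.

You do not need to reclone the gene or add an untagged arm to support this conclusion. Record the answer as yes, and move on with the data you have.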